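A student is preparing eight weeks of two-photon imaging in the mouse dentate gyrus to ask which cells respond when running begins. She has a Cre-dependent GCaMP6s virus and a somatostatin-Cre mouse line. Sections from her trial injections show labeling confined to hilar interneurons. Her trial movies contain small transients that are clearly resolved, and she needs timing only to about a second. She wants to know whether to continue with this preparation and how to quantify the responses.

The usual approach is to choose a sensitive, slow indicator, and its flaw in the dentate is that strong expression in granule cells can cause generalized seizures, typically 6–8 weeks after injection. That problem arises because granule cells gate hippocampal excitation and become more excitable. When they carry the indicator, GCaMP6f is the better default.

Here the label is confined to interneurons, so that cause is absent. Interneuron expression is not known to produce these seizures, although the evidence is limited. She should continue with GCaMP6s and confirm the labeling in her routine final histology.

The analysis follows from how the signal forms. Firing admits calcium, calcium brightens the indicator, and the measured brightness also scales with how much indicator each cell contains. Dividing by baseline largely removes that scale. After correcting motion and subtracting background, she should compute ΔF/F = (F − F0)/F0, where F0 is the cell's baseline fluorescence. She can then align traces to running onset and compare the seconds before and after, summarizing by mouse. Her timing requirement tolerates the slow decay.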